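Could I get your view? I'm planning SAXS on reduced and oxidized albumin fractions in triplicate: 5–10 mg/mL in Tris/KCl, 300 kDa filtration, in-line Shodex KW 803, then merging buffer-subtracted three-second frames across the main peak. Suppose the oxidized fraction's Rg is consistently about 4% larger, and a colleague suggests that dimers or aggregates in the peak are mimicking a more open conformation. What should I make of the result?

The detail I notice is the in-line KW 803. A 300 kDa filter will pass albumin dimers, but that column elutes them ahead of the monomer, with larger aggregates earlier still. Could enough trail into your frames? A dimer has roughly twice the monomer's Rg squared and scatters twice as strongly per unit mass, so you would need roughly 4% dimer by mass across the whole merged peak. That is plausible in the injected sample, but unlikely after separation, where any carryover sits mainly on the leading edge and contributes little to the total. Dimers re-forming afterwards are also unlikely to matter, because albumin's reversible association is weak and the column dilutes it severalfold.

I would therefore read your result as a real expansion of the oxidized monomer, roughly 1 Å on an Rg of about 28 Å. Plot the frame-by-frame Rg you will already have, which should be flat across the peak, and report that oxidized albumin is on average modestly less compact than the reduced form.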